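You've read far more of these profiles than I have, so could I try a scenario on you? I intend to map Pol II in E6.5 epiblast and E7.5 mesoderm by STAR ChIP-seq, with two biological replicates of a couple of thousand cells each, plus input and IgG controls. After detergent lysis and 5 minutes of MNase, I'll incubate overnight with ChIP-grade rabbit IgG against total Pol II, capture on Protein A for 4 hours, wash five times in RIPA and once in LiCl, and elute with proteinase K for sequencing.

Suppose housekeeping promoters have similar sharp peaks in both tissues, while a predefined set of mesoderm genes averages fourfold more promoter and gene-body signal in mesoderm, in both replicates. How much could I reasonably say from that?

My first thought is that there's no crosslinking, so would Pol II stay on the DNA overnight and through those RIPA washes? Many transcription factors wouldn't. But engaged polymerase clamps around the DNA and its RNA–DNA hybrid, making a complex that tolerates detergent and salt very well. Loosely bound preinitiation complexes may be lost, but that applies to both tissues, and your sharp housekeeping peaks would show that recovery worked.

Could the mesoderm pull-down simply have been better? That should strengthen the housekeeping peaks too, and they're similar. Easier MNase release from newly opened genes would show in the input, and nonspecific sticking in the IgG. You also chose the genes beforehand, and both replicates agree on a large effect. Since gene bodies rise along with promoters, this goes beyond polymerase accumulating at a pause site.

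So you could reasonably say that these genes, as a set, have about fourfold higher relative Pol II occupancy in E7.5 mesoderm than in E6.5 epiblast, which is good evidence of their transcriptional activation as mesoderm forms.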